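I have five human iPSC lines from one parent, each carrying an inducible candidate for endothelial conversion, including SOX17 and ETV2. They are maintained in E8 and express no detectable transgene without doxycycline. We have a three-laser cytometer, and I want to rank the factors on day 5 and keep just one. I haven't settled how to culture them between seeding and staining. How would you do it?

Best answer: Leaky expression is what people usually warn about, but your lines are silent until induced.

The harder part is that you want one ranking from candidates that may need different things. Pick any single protocol and you partly measure how well each fits it, with no way to see how much performance you missed.

For your factors, the missing amount can be most of it. Seed once in LaSR basal, and SOX17 may show less than 5% VE-cadherin positivity where replating would give over 40%. ETV2 may convert about a third of the cells where plain DMEM/F12 would give over nine tenths. Nobody knows why, and you could easily keep the wrong line.

Make base medium and passaging part of the screen. Start induction near 10% confluence with at least 500 ng/mL doxycycline, in LaSR basal, mTeSR and plain DMEM/F12, with some near-confluent wells for comparison. On day 2, use Accutase to move half the cultures onto laminin-511 fragment at about 18,000 cells/cm², adding 5 µM Y-27632 and completing three days of doxycycline. Leave the others undisturbed, and carry uninduced controls. Read VE-cadherin, CD34 and CD31 separately, since SOX17 gives little CD31 without FGF2, then rank each factor by its best condition.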